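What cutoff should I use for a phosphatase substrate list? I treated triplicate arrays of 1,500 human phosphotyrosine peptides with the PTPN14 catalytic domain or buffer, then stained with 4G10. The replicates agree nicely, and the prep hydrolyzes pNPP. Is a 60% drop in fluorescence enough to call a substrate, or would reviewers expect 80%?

No cutoff can establish that. Bound enzyme can hide phosphotyrosine from 4G10, and contaminants can alter peptides. Both effects can be reproducible and sequence-selective, so your triplicates and pNPP result exclude neither.

First run buffer, wild type and an equal concentration of catalytic mutant, calculating 1 − (treated/buffer) for well-stained spots. An inactive protein can give more hits than the active one. Don't simply subtract the overlap, because cysteine mutants can trap true substrates. Check that 100 µM orthovanadate and, separately, 600 µM soluble phosphopeptide preserve signal, remembering that both can also block binding.

Next, look for retained protein with an antibody recognizing your construct. Wash other treated and buffer slides in 6 M then 3 M urea, 20 minutes each, and rinse with water before adding 4G10. Spots that recover were masked.

Finally, incubate soluble top hits, a random non-hit and a known substrate with enzyme. Quench timed samples with 1% trifluoroacetic acid and quantify both peptide forms by HPLC. Until hits yield product and the non-hit doesn't, label your table "candidates."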